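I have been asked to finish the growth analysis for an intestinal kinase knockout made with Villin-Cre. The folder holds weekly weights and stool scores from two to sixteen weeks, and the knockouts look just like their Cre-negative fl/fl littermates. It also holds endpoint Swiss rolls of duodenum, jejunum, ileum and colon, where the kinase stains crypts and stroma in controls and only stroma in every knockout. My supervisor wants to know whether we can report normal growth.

The staining is confined to the stroma in all four segments of every knockout, and that settles how I can read these curves.

A healthy Villin-Cre knockout would worry me if patches of crypts still made the protein, because they could probably absorb and secrete enough to keep the animal well. That concern arises with floxed Lsd1 and the constitutive Robine line, and it is the reason to use JAX 021504 for that gene. Experience differs among labs, so the thing to check is one's own tissue.

Here that check is already done. The stromal signal shows that the stain worked, the controls show that it detects the kinase in crypts, and the sections come from the very mice that were weighed. There is no normal epithelium left to compensate, so I have no reason to import another driver.

I will compare the weight curves as usual, accounting for sex, litter and repeated measurements. If the analysis agrees with the plots, I will report no detectable growth effect through sixteen weeks under our conditions, with a confidence interval.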